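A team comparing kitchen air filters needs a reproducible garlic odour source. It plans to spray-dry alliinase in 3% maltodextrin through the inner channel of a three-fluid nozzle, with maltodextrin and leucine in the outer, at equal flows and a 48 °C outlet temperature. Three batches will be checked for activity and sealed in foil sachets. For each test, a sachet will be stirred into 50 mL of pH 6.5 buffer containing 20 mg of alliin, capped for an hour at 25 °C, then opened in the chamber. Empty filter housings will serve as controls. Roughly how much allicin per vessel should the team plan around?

The substrate sets the ceiling. Twenty milligrams of alliin, at 177 g/mol, is about 113 µmol. Two molecules are needed for each molecule of allicin, at 162 g/mol, so complete conversion gives 56 µmol, or about 9.2 mg.

Drying damage is the obvious threat to that yield, but lost activity lowers the rate without necessarily changing the endpoint. Finishing within an hour takes an average of about 2 µmol of alliin per minute, or perhaps ten enzyme units once the slowdown at low substrate is allowed for. A milligram or less of reasonably purified alliinase can supply that. A 48 °C outlet and a maltodextrin matrix are fairly gentle, and even losing half the activity would matter little with enzyme in excess. The outer feed dilutes the powder and the loading is unstated, but the planned activity checks will show how much a sachet needs.

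The vessel conditions look similarly forgiving. A pH of 6.5 is near the enzyme's optimum, and the roughly 2 mM each of pyruvate and ammonium produced should barely move an ordinary buffer. Allicin at 0.18 mg/mL is far below its solubility, and at 25 °C it decomposes over days, so an hour should cost little. A small capped headspace should hold a negligible share. Synthetic alliin containing both sulphoxide isomers could finish more slowly, which is some reason to expect a result slightly under the ceiling. Only a fraction of the allicin will reach the chamber air, where more volatile breakdown products will contribute much of the smell, but the empty housings provide the reference for that exposure.

The team can proceed as designed and plan around 8 to 9 mg of allicin per vessel, roughly 1 mM in the liquid at opening. The 9.2 mg upper limit is firm, while the near-complete conversion is a reasonable expectation.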